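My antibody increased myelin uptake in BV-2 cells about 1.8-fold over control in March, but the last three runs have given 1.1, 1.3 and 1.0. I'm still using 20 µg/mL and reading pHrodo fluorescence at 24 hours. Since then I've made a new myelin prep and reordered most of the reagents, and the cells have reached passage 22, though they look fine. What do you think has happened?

My best bet is the new myelin prep. Particle size and labelling vary between preps, and if the new one is eaten more readily, your controls may catch up by 24 hours. Compare your raw values with March's. Higher controls suggest a plateau or activated cells, while low signal everywhere suggests poor labelling or uptake.

Next I'd suspect the cells, since BV-2s can drift while looking perfectly healthy, and then the reagents, especially a new serum lot or antibody batch. If yours is an IgM, heat-inactivated serum can remove the complement it needs. A control IgM can also lower uptake, so if that was March's baseline, the old lot may have inflated the effect.

You can separate these on one plate. Thaw an early vial, give it two passages, and compare it with your current cells on old and new myelin, each with antibody, isotype and vehicle. Judge increased uptake against vehicle and specificity against isotype. Include a threefold dilution series of the new myelin, and read at 2, 4, 8, 16 and 24 hours. If the effect returns earlier or with less myelin, adopt those conditions. If only young cells respond, bank them and stay within about ten passages of thawing.

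If only the old myelin works, or none remains, check that the new prep brightens at pH 4.5 and binds your antibody by ELISA, and remake it if either fails. Should nothing restore the effect, try a fresh antibody aliquot and the March serum and isotype lots. Once it works, freeze enough single-use myelin aliquots to finish the project.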